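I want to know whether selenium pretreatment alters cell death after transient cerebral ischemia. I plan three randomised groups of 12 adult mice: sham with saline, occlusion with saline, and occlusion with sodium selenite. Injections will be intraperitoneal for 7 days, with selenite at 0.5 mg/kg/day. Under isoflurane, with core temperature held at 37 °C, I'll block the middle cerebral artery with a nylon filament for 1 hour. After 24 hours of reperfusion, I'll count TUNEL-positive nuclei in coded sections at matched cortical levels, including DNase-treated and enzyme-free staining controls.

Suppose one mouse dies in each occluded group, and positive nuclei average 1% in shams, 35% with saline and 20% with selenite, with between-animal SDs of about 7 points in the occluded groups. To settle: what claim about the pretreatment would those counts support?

Selenite has a fairly narrow margin between supplementation and toxicity, and there is no sham group receiving it, so it is worth asking whether the dose could have distorted the comparison. At 0.5 mg/kg/day it is well above nutritional needs, but roughly a tenth or less of an acutely lethal dose in mice. More useful is the direction of any error. If selenite were killing brain cells, it would add TUNEL-positive nuclei and make the benefit look smaller. To create a false benefit through mortality, it would have to remove the mice with the worst injuries, yet each occluded group lost just one animal. Even if the missing selenite mouse had scored 60%, its group mean would rise only to about 23%. Toxicity therefore does not account for this result.

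With 11 survivors per occluded group and SDs of 7 points, the 15-point difference has a standard error of about 3 points and a 95% confidence interval of roughly 9 to 21 points. That is about twice the between-animal SD and a relative reduction of about 43%. The 1% in shams shows that surgery and tissue handling contribute little labelling, and the staining controls check that the assay detects DNA breaks. Randomisation, temperature control and coded counting at matched levels make it reasonable to attribute the difference to treatment.

The counts support the claim that seven days of sodium selenite pretreatment reduces cortical cell death, measured by TUNEL, 24 hours after a one-hour middle cerebral artery occlusion in mice. Report it as a fall from 35% to 20% positive nuclei, with the confidence interval and the one death in each group. Use the term cell death, since TUNEL labels fragmented DNA in both apoptotic and necrotic cells.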